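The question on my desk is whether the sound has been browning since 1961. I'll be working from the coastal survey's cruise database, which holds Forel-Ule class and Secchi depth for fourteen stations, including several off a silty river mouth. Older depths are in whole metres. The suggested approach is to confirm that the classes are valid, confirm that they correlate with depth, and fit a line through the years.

Neither of those checks would tell me whether the whole scale is represented. A record can go years without classes 12-21, stay within range and still correlate with Secchi depth. My line might then be measuring a change in method.

So, once impossible values are out, I need two counts per year: samples with a depth of 2 m or less, and those among them at class 12 or above. The river mouth should supply turbid cases. I'm looking for when high classes become routine, and one stray early 14 wouldn't establish that.

What if there's a long gap? Perhaps crews seldom took out the Ule set, or perhaps different blooms made the water greener. Little evidence exists, and I'd need equipment records to know what was used.

Secchi depth is a fallback for clarity, but whole metres could conceal change at the 1-2 m stations. Dropping years could erase real browning. If I find a gap that records can't settle, I'll show colour fits with and without that whole stretch and label the trend unresolved.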